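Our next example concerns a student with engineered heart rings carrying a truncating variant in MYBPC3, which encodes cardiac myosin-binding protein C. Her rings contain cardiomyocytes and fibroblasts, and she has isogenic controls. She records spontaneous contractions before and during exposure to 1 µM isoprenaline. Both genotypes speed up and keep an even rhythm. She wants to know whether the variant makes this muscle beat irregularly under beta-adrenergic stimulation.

A hasty verdict of "false negative" would discard a sound answer and cost her about three months of growing innervated tissue. Recall when that verdict deserves thought. A gene such as KCNH2 works in sympathetic neurons as well as muscle, and its variants can make those neurons overactive. Isoprenaline may then smooth the rhythm, although firing the nerves would disrupt it despite propranolol. There you would attach variant-carrying sympathetic organoids, give 30 µM nicotine under 100 nM atropine, and examine the first 30 seconds.

Now look at her gene. MYBPC3 encodes a protein of the cardiac sarcomere. The defect sits in cells she already has, and her question concerns receptors that isoprenaline reaches directly. The bath agonist is the right tool.

She should therefore proceed normally. For each ring, she calculates the rate and the standard deviation of interbeat intervals in equal windows before and after dosing, inspects the traces for extra beats, and compares the changes between genotypes. The acceleration shows that the drug worked. If the numbers agree with her impression, she reports no detectable irregularity under this beta-adrenergic challenge.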